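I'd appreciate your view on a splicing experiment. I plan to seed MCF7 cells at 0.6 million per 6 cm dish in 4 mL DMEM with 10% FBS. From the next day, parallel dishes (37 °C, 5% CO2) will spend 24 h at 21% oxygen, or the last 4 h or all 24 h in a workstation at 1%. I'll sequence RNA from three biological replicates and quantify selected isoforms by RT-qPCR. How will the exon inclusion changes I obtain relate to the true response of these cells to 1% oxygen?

The workstation controls oxygen in the gas, but your cells sit beneath about 2 mm of unstirred medium. At 1%, that medium holds roughly 10 μM oxygen at its surface, and around a million respiring MCF7 cells can create a drop of similar size across that depth. Unequilibrated medium also takes part of the 4 h exposure to lose its oxygen.

Your inclusion changes will therefore validly describe these cultures in a 1% atmosphere, but by 24 h they will probably reflect more severe hypoxia than 1% at the cells. If you need that cellular level, use gas-permeable dishes and pre-equilibrated medium, and measure oxygen at the monolayer.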